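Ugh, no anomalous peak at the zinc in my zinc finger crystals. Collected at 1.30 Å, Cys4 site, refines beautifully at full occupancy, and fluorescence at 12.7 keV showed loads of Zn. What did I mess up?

Probably just the wavelength. If 1.30 Å was your wavelength, you collected at 9.54 keV, just below the zinc K edge at 9.66 keV (1.283 Å). Zinc's f'' there is only about 0.5 electrons, similar to sulfur's, compared with about 4 above the edge. The fluorescence worked because 12.7 keV excites zinc easily, and your model is very likely fine.

Next time, run an edge scan and collect at the peak, near 9.67 keV, or simply use 1.27 Å to be safely above it. Collect 360° at modest dose and keep Friedel pairs separate. A matching dataset at 1.30 Å gives you a control, since a peak that appears across the edge identifies zinc. Your existing data may already serve.

If you meant 1.30 Å resolution and collected at 12.7 keV, f'' is about 2.5 electrons and the peak should be obvious, so suspect processing. The image header will tell you which case applies. Check that your MTZ still has I(+) and I(-), reprocess with anomalous output if necessary, and calculate an anomalous difference map using your model phases.

Before booking more time, look for any dataset from these crystals collected near 1 Å, as it may already contain the peak you want.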